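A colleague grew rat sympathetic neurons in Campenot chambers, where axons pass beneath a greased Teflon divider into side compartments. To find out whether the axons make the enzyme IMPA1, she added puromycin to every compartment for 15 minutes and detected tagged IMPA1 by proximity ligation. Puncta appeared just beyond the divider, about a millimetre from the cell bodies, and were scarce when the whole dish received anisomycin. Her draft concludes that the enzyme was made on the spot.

The draft can claim newly synthesised IMPA1 in axons, but its origin is unresolved. A Teflon divider, like a microgroove, leaves transport inside axons running. A millimetre in 15 minutes requires about 1.1 µm/s, which fast transport can achieve. Anisomycin throughout the dish silences both possible sources and cannot distinguish them.

She should repeat the experiment with puromycin only in the side compartments, keeping their fluid level below the centre's, and verify that the cell bodies remain virtually blank. Sister dishes should receive puromycin only in the centre, with the levels reversed. There, somatic puncta confirm labelling and axonal puncta reveal crossover. A third set needs axonal anisomycin before axonal puromycin. All need identical pulses and immediate fixation.

She should then compare puncta per tubulin-positive area at matched distances across independent cultures. Side labelling above inhibitor background, with blank cell bodies, supports local synthesis, especially if it also exceeds the axonal signal from centre labelling. A soluble enzyme may show little crossover, but only the centre-labelled dishes can establish that.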